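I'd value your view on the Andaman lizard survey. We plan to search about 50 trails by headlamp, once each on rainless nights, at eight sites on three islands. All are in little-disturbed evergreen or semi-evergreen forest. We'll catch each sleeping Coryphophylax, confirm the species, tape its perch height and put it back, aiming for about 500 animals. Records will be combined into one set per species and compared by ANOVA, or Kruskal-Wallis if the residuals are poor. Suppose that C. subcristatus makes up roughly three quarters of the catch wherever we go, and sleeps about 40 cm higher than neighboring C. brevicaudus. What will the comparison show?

I'll start with the numbers: 500 animals gives about 375 C. subcristatus and 125 C. brevicaudus. If I guess a standard deviation of roughly 50 cm within each species, the standard error of their difference is about 5 cm. A 40 cm gap is around eight times that.

My first concern is pooling, because one island might have taller saplings and higher perches than another. To bias the comparison, though, the species would have to be drawn from those islands in different proportions. Here the ratio is about three to one everywhere, so a tall site lifts both pooled means equally. Even if one island's perches were a full meter higher, and its share of the two species' records differed by five percentage points, the bias would be only 5 cm. Island differences will mostly add spread. Raising my standard deviation to 70 cm gives a standard error near 7 cm, and halving the effective sample to allow for similarity along trails only brings that to 10 cm.

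I also wonder whether searchers will run out of reach or visibility, missing the highest sleepers and trimming the higher species' mean. These lizards mostly sleep on understory plants accessible by headlamp and hand. As a rough example, missing 5% of C. subcristatus that perch 1.5 m above their species' mean would shrink the gap by about 8 cm. Erasing it would take a large unseen population overhead, which I have no reason to expect.

I expect the pooled comparison to show C. subcristatus sleeping about 40 cm higher than C. brevicaudus, with a rough 95% margin of 10 to 20 cm either way. ANOVA or Kruskal-Wallis should detect this clearly, probably at p below 0.001, and the pooled result will fairly reflect the difference between neighboring animals.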